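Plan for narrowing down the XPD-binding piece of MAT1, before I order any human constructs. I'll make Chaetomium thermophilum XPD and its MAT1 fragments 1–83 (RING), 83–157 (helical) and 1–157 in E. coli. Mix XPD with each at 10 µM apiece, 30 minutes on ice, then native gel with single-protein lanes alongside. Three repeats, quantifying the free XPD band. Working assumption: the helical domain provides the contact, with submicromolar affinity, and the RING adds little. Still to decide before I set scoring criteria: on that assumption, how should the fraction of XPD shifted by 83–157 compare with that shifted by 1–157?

The two fragments should shift about the same fraction of XPD, and that should be most of it, roughly 75% to nearly 100%. The RING alone should leave the free XPD band essentially unchanged.

Both 83–157 and 1–157 contain the helical domain, so on my assumption they make the same contact with similar affinity. At 10 µM of each partner, I am at least tenfold above the dissociation constant. For a 1:1 complex, a Kd of 1 µM gives about 73% of XPD bound, 0.1 µM gives about 90%, and 10 nM gives about 97%. A small contribution from the RING would barely register: tightening the Kd from 0.2 to 0.1 µM moves binding only from about 87% to 90%, which is within ordinary densitometry scatter. Similar shifts will therefore show that the helical domain is sufficient for binding, without establishing identical affinities.

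Could using fungal proteins create a misleading difference between the fragments? XPD and all three fragments come from the same organism, so these are natural partners, and there is no species mismatch to penalise one fragment over another. The comparison I am scoring is entirely within that system. The XPD–MAT1 interaction is also a conserved feature of TFIIH, so the result is a sensible guide to which human constructs to order.

The two complexes may run at different positions because the fragments differ in size and charge. I'll therefore score the loss of free XPD, calculating the fraction shifted as one minus the ratio of the free band in the mixture to that in the XPD-only lane on the same gel. The assumption is supported if 83–157 and 1–157 both deplete most of that band, agreeing within the scatter of the three repeats, while 1–83 gives little or no depletion.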